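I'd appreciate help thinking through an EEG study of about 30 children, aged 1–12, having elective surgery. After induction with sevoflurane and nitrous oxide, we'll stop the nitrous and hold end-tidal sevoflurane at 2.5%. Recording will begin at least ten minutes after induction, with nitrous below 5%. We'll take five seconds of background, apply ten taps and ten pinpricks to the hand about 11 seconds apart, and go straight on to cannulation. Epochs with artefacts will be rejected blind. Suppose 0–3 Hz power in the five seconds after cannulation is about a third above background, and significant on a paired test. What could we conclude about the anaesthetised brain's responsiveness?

Comparing EEG with a baseline is a method developed largely in awake adults, and it relies on a stable background and recovery between stimuli. Do anaesthetised children offer those?

I first wonder about drift, since about four minutes separate background from cannulation. However, brain sevoflurane equilibrates with a time constant of roughly three minutes, so it should be nearly settled, and most nitrous has gone. Drift would need to raise delta by a third in those four minutes, consistently across children, which seems unlikely at a fixed end-tidal concentration. Spontaneous slow-wave fluctuations would add scatter in both directions.

Recovery is less certain. Delta responses under anaesthesia can outlast a stimulus, so the taps and pinpricks might contribute to the rise. That would affect how much I credit to the cannula, but it would still be a response to stimulation. Inspecting the seconds just before cannulation would help apportion it.

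I'd conclude that the children's brains still respond to stimulation of the hand at 2.5% sevoflurane, with delta power about a third above background after cannulation. That does not establish awareness, felt pain or a response specific to noxious input.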